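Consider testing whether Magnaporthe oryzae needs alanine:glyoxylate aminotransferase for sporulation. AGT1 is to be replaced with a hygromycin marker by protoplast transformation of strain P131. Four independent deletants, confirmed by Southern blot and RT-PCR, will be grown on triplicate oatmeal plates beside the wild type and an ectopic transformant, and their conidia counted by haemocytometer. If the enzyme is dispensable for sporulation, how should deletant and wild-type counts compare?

I first wonder whether a deletant could sporulate poorly for reasons unrelated to the enzyme. Protoplasting and transformation can introduce stray mutations, but to mislead me these would have to produce a similar defect in four independent deletants while sparing the ectopic transformant. That is unlikely. A stray mutation would more probably show up as one odd line, and the ectopic strain also checks for an effect of carrying the hygromycin marker.

Disturbance of a neighbouring gene is different, because all four deletants would share it. However, the cassette would have to alter that gene substantially, and the gene would have to matter for conidiation. Nothing here suggests either, and the Southern blots check that the replacement has the intended structure. I would pursue this by complementation if a consistent defect appeared, but it gives me no reason to predict one.

If the enzyme is dispensable, I expect all four deletants to give about the same conidial counts as the wild type and the ectopic transformant, within ordinary plate-to-plate variation, when equal areas of equally aged cultures are harvested. That would support AGT1 being unnecessary for sporulation on oatmeal agar.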